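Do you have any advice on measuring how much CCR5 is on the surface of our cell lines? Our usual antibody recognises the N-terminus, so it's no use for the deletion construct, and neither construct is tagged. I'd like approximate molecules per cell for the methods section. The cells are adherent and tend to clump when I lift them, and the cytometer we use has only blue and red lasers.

Use PE-conjugated 2D7, which recognises the second extracellular loop, with Quantibrite PE beads. Both work on your blue laser.

1. Lift with 5 mM EDTA in calcium-free PBS, avoiding trypsin. Keep cells cold in PBS with 1% BSA and 2 mM EDTA.
2. Stain for 45 minutes on ice at a saturating concentration, found by titration. Include CCR5-negative parental cells and a far-red viability dye.
3. Filter through 40 µm mesh just before running, and gate on live singlets.
4. Run the beads at identical settings, convert fluorescence to PE molecules, and subtract the parental background.

Ask for a 1:1 PE conjugate, or use Quantum Simply Cellular beads if the ratio is unknown. Report antibodies bound per cell, since bivalent binding can undercount receptors up to twofold.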